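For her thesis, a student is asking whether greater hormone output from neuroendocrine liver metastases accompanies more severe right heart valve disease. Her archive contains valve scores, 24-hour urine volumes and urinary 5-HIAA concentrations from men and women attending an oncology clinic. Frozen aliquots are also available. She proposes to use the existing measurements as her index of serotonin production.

Urinary 5-HIAA reflects serotonin production only to the extent that the hormone is cleared through monoamine oxidase, and clearance routes differ among species.

**1. When can this marker miss a real excess?**

It can do so in mice bearing serotonin-secreting liver tumors, where right valves may enlarge with little change in 5-HIAA. Glucuronidation is a possible but unconfirmed reason. The preferred measure there is ln(serotonin/creatinine) in 24-hour urine. Because laboratories disagree, anyone using mice should first test both markers against shams.

**2. Does that concern affect her proposal?**

It does not, because her subjects are people. Most human serotonin is excreted as 5-HIAA, making it the accepted clinical index. She can use her existing results and leave the aliquots frozen.

**3. How should she analyze them?**

She should multiply concentration in mg/L by urine output in L/day, flag incomplete collections and interfering foods or drugs, and relate daily excretion to valve score with a rank correlation. A positive result would show association without proving causation.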